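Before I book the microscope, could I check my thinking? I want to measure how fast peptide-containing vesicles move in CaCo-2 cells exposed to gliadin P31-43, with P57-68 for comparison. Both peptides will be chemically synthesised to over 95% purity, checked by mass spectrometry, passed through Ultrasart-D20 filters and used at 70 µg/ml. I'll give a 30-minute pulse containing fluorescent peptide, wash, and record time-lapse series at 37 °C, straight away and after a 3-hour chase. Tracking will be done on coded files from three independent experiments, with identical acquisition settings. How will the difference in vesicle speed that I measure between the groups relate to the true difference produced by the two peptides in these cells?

Let's put the two groups side by side and see what differs besides sequence. Both peptides are roughly 1.5 kDa, so equal mass gives nearly equal molarity, and they share their preparation and handling. Assuming the same dye and labelled fraction, we have a well-matched pair.

Next we ask whether tracking errors cancel. Identical settings don't guarantee identical brightness, and if one peptide gives dimmer vesicles, their positions will jitter more and they will look faster. As a rough estimate, with true steps of 300 nm, localisation errors of 30 and 50 nm per axis give apparent steps of about 306 and 316 nm. That is a bias of around 3%, which matters only if the true difference is tiny or the vesicles barely move between frames. Sampling too slowly would instead cut corners and lose fast tracks, shrinking the difference, but endosomes are readily followed at ordinary frame rates. We can check both by imaging a fixed sample and reanalysing a movie using alternate frames.

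We might also worry that the peptides end up in different compartments, especially after three hours, so that we track different kinds of vesicle. That could substantially affect speed, but we set out to measure the vesicles carrying each peptide, so different sorting is part of the real effect. We would need an independent compartment marker only to claim that a given class of endosome had changed speed.

So we should expect the measured difference to reflect the true difference between P31-43-containing and P57-68-containing vesicles, in direction and approximately in size, with no evident reason for a large systematic distortion. Absolute speeds will depend somewhat on the frame interval, so we keep that fixed and compare the peptides separately at each chase time. You can go ahead and book the microscope.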